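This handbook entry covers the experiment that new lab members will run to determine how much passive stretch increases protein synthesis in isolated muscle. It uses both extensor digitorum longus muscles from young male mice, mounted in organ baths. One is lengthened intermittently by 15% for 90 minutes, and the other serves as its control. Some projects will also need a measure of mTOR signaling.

1. **Use high-glucose DMEM in every bath.** Stretch raises both synthesis and mTOR signaling in this medium. In Krebs-Henseleit buffer, only the signaling rises detectably, even after adding 25 mM glucose and 1× MEM amino acids. Why the media differ remains unexplained, but choosing the buffer risks a false conclusion that stretch cannot increase synthesis.

2. **Maintain 37 °C, gas with 95% O₂ and 5% CO₂, and change the medium every 30 minutes.** This keeps the tissue warm and oxygenated, holds the pH, and replenishes nutrients.

3. **Hold the control at resting length in identical medium for the same time.** Stretch should be the only difference within a pair.

4. **Label both muscles with ³H-phenylalanine between 60 and 90 minutes.** The response is established for this window, and incorporation measures synthesis directly. Save some medium to determine its specific activity.

5. **Homogenize, precipitate the protein with acid, wash it and count it.** Washing removes free tracer. Divide protein-bound dpm by the medium's dpm per nmol of phenylalanine, by milligrams of protein and by hours of labeling. Compare the resulting rates within each animal.

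6. **Collect signaling samples in DMEM too.** Never accept p70S6K Thr389 phosphorylation as proof that a bath suits synthesis work, because it increases in both media.

7. **Test any substitute medium by incorporation.** Use stretched and resting pairs from several mice, with DMEM pairs as positive controls and with total phenylalanine and tracer matched. A small test can miss a real effect, so its purpose is to find a usable bath.

8. **Act on that test.** When both media fail, draw no conclusion and examine the stretch, muscle health, labeling and group size. When the substitute gives a clear rise, you may adopt it. When only DMEM does, use DMEM and rerun the signaling controls in it.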